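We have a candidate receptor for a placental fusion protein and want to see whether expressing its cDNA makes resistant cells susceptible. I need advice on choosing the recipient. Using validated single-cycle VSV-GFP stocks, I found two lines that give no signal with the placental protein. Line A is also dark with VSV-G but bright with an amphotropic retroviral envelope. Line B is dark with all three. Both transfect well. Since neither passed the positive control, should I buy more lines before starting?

Use the amphotropic result as your evidence that line A can report entry, and make A your recipient. Those particles carry the same core, so their signal shows that the steps after entry work. The VSV-G failure points to a separate entry block and does not disqualify the line.

First repeat all three stocks against replicate, dose-matched envelope-free wells, including a 72-hour reading. Because only one envelope works in A, verify its signal with a blocking antibody or knockdown of its receptor. This matters because such entry blocks are inferred, and precedents are few.

Next, transfect A with the cDNA or empty vector, confirm surface expression, and apply all three stocks to equal cell numbers. Convert unsaturated positive fractions p to m = −ln(1 − p), subtract background m, and divide by stock volume. Compare cDNA with empty vector for each envelope, looking for a gain specific to the placental protein. Avoid ratios to VSV-G, whose near-zero signal would inflate them.

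Leave B unresolved. It might restrict the core, which would conceal even a correct receptor.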